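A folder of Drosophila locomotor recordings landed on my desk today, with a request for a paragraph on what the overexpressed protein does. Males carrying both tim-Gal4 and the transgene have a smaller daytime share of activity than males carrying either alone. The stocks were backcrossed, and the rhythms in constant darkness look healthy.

Proteins with no connection to the clock can shift day/night activity when tim-Gal4 drives them, while sparing period and rhythm strength. My parental controls make no driven protein, so they can't reveal that. I'll request a rerun with matched UAS-lacZ and UAS-luciferase under the same driver, alongside our cross and every outcrossed parent. Using mean day and night activity, I'll compare (D − N)/(D + N) across genotypes. Our protein earns a function only if it differs consistently from both unrelated proteins and its parents. Today's paragraph will describe a shift whose specificity is unresolved.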